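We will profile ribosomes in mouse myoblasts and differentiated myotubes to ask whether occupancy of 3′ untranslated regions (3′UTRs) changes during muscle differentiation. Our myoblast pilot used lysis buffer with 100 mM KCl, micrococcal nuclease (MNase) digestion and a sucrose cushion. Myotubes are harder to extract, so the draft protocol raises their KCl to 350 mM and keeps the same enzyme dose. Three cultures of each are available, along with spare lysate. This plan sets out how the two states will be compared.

Most people would compare 3′UTR shares directly, assuming that high salt washes off non-translating complexes and makes any myotube excess more convincing. We expect the opposite bias. These fragments tolerate salt but are lost to digestion more readily than coding footprints, so 350 mM KCl alone could create an excess. Salt may slow MNase, although that is unproven. We will treat it as a digestion condition.

1. We will process both states at 350 mM KCl, 5 mM magnesium and 5 mM calcium, with identical detergents and lysate concentrations. To retain the signal, we will start near 100 units of MNase for 40–60 minutes at room temperature. Up to a quarter of mRNA footprints may then fall in 3′UTRs, and we will not rely on reading frames.
2. Before the main experiment, we will titrate MNase on split lysate at both 100 and 350 mM. The evidence for the salt effect is thin and other labs' results are mixed, so we must measure it here. If it vanishes at matched digestion, enzyme activity is the likely cause.
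3. We will match digestion between states using sucrose gradients, footprint lengths and the 18S rRNA read share. Equal units do not guarantee a match. RNase I is no neutral reference, since it can damage small subunits in high salt and favors short transcripts.
4. We will divide 3′UTR reads by all mRNA reads. For genes with at least 100 reads, we will compare this share with 3′UTR length divided by transcript length, which can explain much of the variation.
5. We will look for fragments shorter than coding footprints, with density fading gradually past downstream stop codons. That pattern argues against readthrough.
6. We will test origin by purifying tagged ribosomes, searching for binding-protein motifs and adding foreign RNA before digestion to detect binding after lysis.

We will report surviving differences as ribosome-associated signal, without claiming translation.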